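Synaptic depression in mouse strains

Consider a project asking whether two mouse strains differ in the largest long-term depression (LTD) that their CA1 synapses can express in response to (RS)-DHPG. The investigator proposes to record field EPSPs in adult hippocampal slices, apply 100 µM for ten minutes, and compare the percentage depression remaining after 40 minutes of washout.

A comparison of maxima requires a treatment that reaches them. In sagittal dorsal and horizontal ventral slices from young adult male rats, 100 µM DHPG achieves only about half the maximal LTD. That fraction need not carry over to mice, but a similar shortfall would let a difference in drug sensitivity pass for a difference in capacity.

Begin, therefore, by interleaving a few slices at 100 µM with a few at 1 mM in each strain, matched for dorsoventral position and cutting plane. Prepare the stronger solution by dissolving about 3.7 mg freshly in 20 ml of saline, and check its pH. Confirm that it leaves fibre volleys unchanged and that its effect is prevented by combined mGlu1 and mGlu5 antagonists. If either test fails, repeat the comparison with 300 µM.

If the low and high concentrations produce similar LTD, keep 100 µM for the strain comparison. If the higher one produces more, test 0, 10, 30, 100, 300 and 1,000 µM in separate slices, adding 3 mM for dorsal tissue. Confirm that the last two agree, then fit variable-slope curves and compare the strains' maxima separately from their EC50s.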